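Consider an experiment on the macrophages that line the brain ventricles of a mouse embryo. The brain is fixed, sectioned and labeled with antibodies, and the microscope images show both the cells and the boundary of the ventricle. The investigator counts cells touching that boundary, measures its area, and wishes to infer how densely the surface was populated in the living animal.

Each count arises from a living population followed by processing. Suppose N cells adhere to area A, and a fraction p remain in place. The observed density is pN/A.

Tissue holds cells within the wall, but surface cells have only their adhesion. On slide-mounted cryosections they detach and accumulate on the glass, lowering p and creating apparent floaters. On bare floating slices, p ranges from nearly one to nearly zero between patches. No single divisor recovers N/A, so we must physically bring p close to one.

That requires support wherever the surface is exposed. Embed the unopened brain in agarose and cut roughly 500 µm vibratome slices. Because cutting opens the lumen, drop agarose onto each slice again before further handling. Set it under a coverslip, remove the coverslip, and stain for CD206 and ZO-1 within the gel. Count attached cells per area in evenly labeled confocal planes away from the cuts.

Density should now approach N/A. Evidence is limited, so test retention by imaging reporter-positive slices before and after staining.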